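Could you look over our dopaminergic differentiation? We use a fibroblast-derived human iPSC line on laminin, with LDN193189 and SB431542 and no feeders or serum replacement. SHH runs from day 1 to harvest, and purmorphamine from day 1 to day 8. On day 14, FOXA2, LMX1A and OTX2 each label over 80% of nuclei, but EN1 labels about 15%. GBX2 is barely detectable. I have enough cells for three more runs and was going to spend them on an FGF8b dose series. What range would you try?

I would spend those runs on purmorphamine duration. Stopping on day 8 may be holding EN1 down, and FGF8 alone is unlikely to rescue it. Your three good markers offer no reassurance here, because they become widespread while midbrain identity is still incomplete. Leaving the agonist in can recruit many more EN1-positive cells without moving those percentages.

Split each run into two arms. Both get 2 µM purmorphamine from day 1. One loses it on day 8, and the other keeps it until fixation. Fix both on the same day, ideally day 16, or the rise of EN1 with age will confuse the result.

Treat the arms identically otherwise. Use Neurobasal with B27, starting on day 0 with 100 nM LDN193189, 10 µM SB431542 and roughly 0.8 µM CHIR99021. The right CHIR dose slightly lowers OTX2 RNA without inducing GBX2. Drop SB431542 on day 5. Supply 100 ng/mL SHH from day 1, 100 ng/mL FGF8b from day 9 and 7 µM CHIR from day 11, all until fixation. Don't move Hedgehog stimulation to day 0, which can cost you LMX1A or consistency.

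Score the share of all nuclei carrying both EN1 and LMX1A. Don't pick by qPCR, which can rise without any more cells turning positive. Take the arm that wins consistently with FOXA2 and OTX2 intact. Make sure the EN1 cells also carry OTX2, and that GBX2 and KROX20 stay low, to exclude anterior hindbrain. Later, refine harvest day and the CHIR boost one at a time, and check matured TH neurons for EN1 and FOXA2.

Please keep the day 8 arm, as this effect is not widely replicated and its mechanism is unknown. Omitting SHH, FGF8b or the boost could alter the benefit. If you plan to transplant, better grafts would still need their own demonstration.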